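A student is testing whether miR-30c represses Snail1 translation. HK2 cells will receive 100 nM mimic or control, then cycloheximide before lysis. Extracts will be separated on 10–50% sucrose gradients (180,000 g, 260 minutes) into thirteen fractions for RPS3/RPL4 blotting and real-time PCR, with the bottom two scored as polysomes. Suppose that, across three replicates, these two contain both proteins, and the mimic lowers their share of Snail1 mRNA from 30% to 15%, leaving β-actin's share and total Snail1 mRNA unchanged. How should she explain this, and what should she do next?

Consider what a Snail1 transcript goes through. In the living cell, miR-30c-loaded Argonaute may bind it and slow ribosome recruitment, so its load falls as existing ribosomes finish. Cycloheximide then holds the remaining ribosomes in place. Provided that treatment is brief and the lysate stays cold, with magnesium, cycloheximide and RNase inhibitor, the transcript enters the gradient with roughly the load it had in the cell.

Could it reach the bottom in an aggregate or another heavy particle instead of a polysome? RPS3 and RPL4 alone cannot exclude that, but both subunits at that depth in a cleared lysate most likely represent polysomes. To explain the result, other particles would have to carry at least half of the control's bottom-fraction Snail1 and release it in response to the mimic, while sparing β-actin. That is unlikely, especially as recruitment into heavy repressive complexes would tend to hide the shift.

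The transcript then spends over four hours sedimenting. This is a fairly long spin, so the largest polysomes could pellet, although monosomes should remain well above the bottom fractions. For pelleting to reverse the interpretation, the mimic would have to increase Snail1's ribosome load selectively. That is also unlikely, and her thirteen fractions will show whether the missing message moved upwards.

She should therefore interpret the result as reduced ribosome loading on Snail1 mRNA without net loss of the transcript, consistent with translational repression, probably at initiation. It does not establish direct targeting or an exact halving of protein synthesis. Next, she should plot the full distribution, expecting a gain in lighter fractions, and blot for Snail1 protein, expecting a decrease. She can then test directness with wild-type and seed-site-mutant Snail1 3′UTR reporters, and use a miR-30c inhibitor to ask whether the endogenous miRNA does the same job.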